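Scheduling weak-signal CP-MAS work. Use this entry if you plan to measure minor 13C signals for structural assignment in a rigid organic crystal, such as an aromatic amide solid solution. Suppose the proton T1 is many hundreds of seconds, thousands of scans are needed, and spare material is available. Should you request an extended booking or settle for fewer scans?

1. Try shortening T1 first, because waiting can take months and fewer scans lose weak peaks. Dry milling with CuCl2 can shorten it about a thousandfold, on thin evidence from benzamide:nicotinamide.
2. Ball-mill spare powder with 1.6 mol% anhydrous CuCl2, solvent-free, at 30 Hz for 30 minutes. Repeat without copper, since milling alone may suffice.
3. Compare T1 (including long delays), linewidths and diffraction with untreated material, because other solids may stay slow or convert.
4. Run a fast, unchanged, well-resolved portion, preferably copper-free, at 1.3 times T1. If neither qualifies, adjust the treatment or book longer.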